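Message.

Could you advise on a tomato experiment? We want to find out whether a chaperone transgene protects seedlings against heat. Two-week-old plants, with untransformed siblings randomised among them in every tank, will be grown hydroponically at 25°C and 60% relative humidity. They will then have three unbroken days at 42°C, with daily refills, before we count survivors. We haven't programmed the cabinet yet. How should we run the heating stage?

Reply. People usually worry about hot spots in the cabinet, but randomising both genotypes within each tank keeps those from favouring either. I would think more about leaving leaves for days in air whose drying power rises steeply with temperature. A plant's water balance depends on rates, so a full reservoir is no guarantee when water leaves faster than it can be drawn in.

If you carry over your 60% setting, the vapor pressure deficit goes from roughly 1.3 to 3.3 kPa. Should the transgenic plants happen to have smaller leaves or less open stomata, they might outlast their siblings for that reason, and the chaperone would get credit for protecting proteins.

Hydroponic rice seedlings can dehydrate fatally during days of such heat, and saturated air improves their survival, probably because the water saved outweighs the cooling lost. Tomato may strike that balance differently, so test it. Heat both genotypes at 60% and near saturation, first finding a duration that kills only some. Use about 50 plants per group in three independent runs. Record leaf and solution temperatures, and sample leaf relative water content for at least 36 hours, since differences can take a day to emerge. If the transgene's benefit fades in humid air, suspect water retention. If it holds, you have better grounds for proposing another kind of protection.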